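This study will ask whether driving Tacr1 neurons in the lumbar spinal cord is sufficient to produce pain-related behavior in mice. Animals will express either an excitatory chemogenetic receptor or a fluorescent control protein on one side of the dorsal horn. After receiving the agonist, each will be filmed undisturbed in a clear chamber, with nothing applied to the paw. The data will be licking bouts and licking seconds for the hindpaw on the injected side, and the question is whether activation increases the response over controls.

Choice of outcome. Licking will be the primary outcome. We considered whether it could point the wrong way, as it does when Tacr1 neurons of the superior lateral parabrachial nucleus are activated during a hindpaw clip test. There, bouts decline during the pinch while shaking and later licking increase, so all of these must be scored. Our study activates spinal neurons and applies no stimulus. Under those conditions licking and shaking increase together, and licking by itself reports the direction correctly.

Recording. Both groups will receive equal habituation to the chamber and the same agonist dose by body weight. Sessions will be interleaved so that group is not tied to time of day. The observation window will be fixed in advance and will begin at the same interval after injection for every animal.

Scoring. An observer unaware of group will mark the start and end of each episode of licking directed at the relevant paw. The pause that separates two bouts will be defined before any video is opened. Each mouse will contribute one total duration and one bout count.

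Exclusions. Animals will be excluded only for absent or misplaced expression, or for footage in which the paw cannot be seen. These decisions will be made before the group codes are released.

Comparison. The mouse will be the unit of analysis. We will estimate the effect as mean licking seconds in the receptor group minus mean licking seconds in controls, give a 95% confidence interval, and plot every animal. Bout counts will be summarized in the same way as a secondary outcome.

Interpretation. If the interval includes zero, we will report that no clear change was detected. If it lies above zero, we will conclude from licking alone that activating spinal Tacr1 neurons increases pain-related behavior.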